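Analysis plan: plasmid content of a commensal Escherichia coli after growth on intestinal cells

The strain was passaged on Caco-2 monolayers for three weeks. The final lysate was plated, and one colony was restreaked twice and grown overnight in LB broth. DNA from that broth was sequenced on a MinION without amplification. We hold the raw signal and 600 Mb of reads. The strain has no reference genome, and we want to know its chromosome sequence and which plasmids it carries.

We will assemble the reads directly after routine quality filtering.

Extra selection is needed when mammalian DNA dominates a library. Host repeats then survive subtraction against the host reference, where they can pose as plasmids and tangle the assembly, so it pays to require Dam methylation on each read. Our DNA came from a purified colony grown in broth. The Caco-2 material was left behind during streaking, and a methylation filter would only cost us bacterial reads, especially short ones from small plasmids.

1. We will trim adapters and remove low-quality reads, avoiding a harsh length cutoff.
2. We will calculate depth as retained bases divided by expected genome size. Before filtering, 600 Mb over about 5 Mb gives 120-fold, which is ample.
3. We will assemble with Flye, polish the contigs and inspect the graph for closed replicons.
4. We will map the reads back, check for even coverage and search unplaced reads for small plasmids.

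Circular contigs with plasmid replication genes and good read support will be reported as plasmids.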